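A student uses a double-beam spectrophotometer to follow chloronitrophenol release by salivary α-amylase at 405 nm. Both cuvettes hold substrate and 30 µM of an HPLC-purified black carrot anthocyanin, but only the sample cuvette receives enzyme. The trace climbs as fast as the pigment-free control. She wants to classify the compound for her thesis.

**Is it inactive?**
She cannot tell. Even purified black carrot pigments can exaggerate apparent product release enough to conceal inhibition. Her reference cuvette lacks product and cannot cancel this.

**What should she measure next?**
She should use titration calorimetry, injecting enzyme once (5 nM final) into 1 mM substrate with 0, 30 or 100 µM pigment. A weaker, longer signal with similar total heat indicates inhibition.

**Which result counts?**
Laboratories report mixed outcomes, so she must compare both methods herself at 30 µM. If only heat reveals inhibition, she should trust heat.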